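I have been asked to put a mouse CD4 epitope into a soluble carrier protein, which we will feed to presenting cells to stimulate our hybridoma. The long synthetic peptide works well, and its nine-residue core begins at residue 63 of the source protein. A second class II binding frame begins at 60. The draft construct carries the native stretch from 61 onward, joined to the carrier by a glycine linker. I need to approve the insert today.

I will extend the insert back to residue 59, four residues before the core. Native residues that far out can contribute severalfold to potency, and glycines only partly replace them. Embedding the epitope in a carrier does not necessarily rescue a short flank either. This keeps the second frame's first anchor, but removing it could cost more than any competition does. The evidence comes mainly from one epitope on one allele, so before adopting the shorter insert I would titrate both constructs repeatedly and require matching EC50 and maximal response.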